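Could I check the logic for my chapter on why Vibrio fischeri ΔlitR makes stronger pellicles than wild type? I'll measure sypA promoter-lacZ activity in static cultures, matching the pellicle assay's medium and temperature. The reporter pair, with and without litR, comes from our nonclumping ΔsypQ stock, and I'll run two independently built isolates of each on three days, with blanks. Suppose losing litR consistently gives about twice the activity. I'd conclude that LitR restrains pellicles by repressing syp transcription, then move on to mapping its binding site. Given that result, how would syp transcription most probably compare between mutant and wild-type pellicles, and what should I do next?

Independent isolates, separate days and blanks make a consistent twofold difference credible, and matching the medium, temperature and static growth removes the obvious environmental mismatches. The result would show that losing litR raises sypA reporter activity in cells lacking SypQ.

Extending that to pellicles requires the sypQ deletion to prevent clumping without altering regulation. Yet SypQ is a glycosyltransferase in the very pathway being measured. Removing it interrupts polysaccharide assembly, which could change precursor pools, tie up lipid carrier or provoke envelope signaling. It also removes the structure of interest. Cells packed at an air interface experience different oxygen, nutrient and autoinducer levels from dispersed cells. This matters especially for LitR, whose production is controlled by quorum sensing. Both reporter strains share the deletion, but that does not cancel an interaction between it and litR, and replication would simply reproduce the interaction.

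Nor does the stronger pellicle independently imply more syp transcription. A pellicle can require SYP while gaining strength through cellulose, retention of the LapV adhesin, or control of polysaccharide production after transcription. A modest promoter effect in cells unable to build the matrix discriminates poorly among these explanations.

The best expectation, held with moderate confidence, is that the twofold increase will not carry over, and that syp transcription in real mutant pellicles will be close to that in wild type. It is more certain that the proposed experiment alone cannot establish the mechanism.

The next step is to measure sypA and a downstream syp transcript by RT-qPCR in ΔlitR and wild-type cultures with sypQ intact, harvesting pellicles as they form and at the usual scoring time. Normalizing to validated reference transcripts avoids the optical density problem caused by clumps. Binding site mapping should wait until the increase appears there.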